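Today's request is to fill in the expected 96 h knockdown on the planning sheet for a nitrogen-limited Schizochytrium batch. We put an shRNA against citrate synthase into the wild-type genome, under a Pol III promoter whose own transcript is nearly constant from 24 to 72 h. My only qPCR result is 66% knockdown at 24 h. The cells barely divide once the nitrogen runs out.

Copying 66% across would be optimistic. Neither stalled division nor that promoter profile ensures lasting repression, which ebbs in this host. The missing amplifier, RNA-dependent RNA polymerase, may be why. Adding it improves late knockdown by about 20%, and that is my best available proxy for the drop. I will use K(96) ≈ K(24) − 0.20, giving 46%, and note the relative alternative, K(24)/1.2, giving 55%. The sheet will say “about half, estimated.” The proxy is rough, so I am also adding a harvest qPCR to the sampling schedule.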